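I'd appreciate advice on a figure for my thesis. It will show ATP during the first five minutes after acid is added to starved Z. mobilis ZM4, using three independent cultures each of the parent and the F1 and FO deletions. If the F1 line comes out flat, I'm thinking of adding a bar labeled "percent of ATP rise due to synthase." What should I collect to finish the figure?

Collect a matching glucose series from every starved culture, using 5 mM, and plot absolute ATP per biomass before and after. Expect your F1 line to be flat. However, that strain's fold rise is also weak on glucose, where no synthase is needed, so flatness doesn't establish a true background. The FO strain responds to glucose and still somewhat to acid, so subtracting it could mislead too. Keep all three acid curves uncorrected, caption the parent's rise as consistent with synthase activity, and put the glucose panel where the percentage bar would have gone.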